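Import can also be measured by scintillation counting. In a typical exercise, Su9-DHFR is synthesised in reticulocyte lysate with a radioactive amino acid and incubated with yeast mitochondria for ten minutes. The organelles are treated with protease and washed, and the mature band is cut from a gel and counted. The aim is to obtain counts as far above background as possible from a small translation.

Keep the precursor in undiluted lysate, add it last to warm, energised mitochondria, and mix immediately. Ammonium sulfate precipitation followed by 8 M urea might seem to promise higher counts by unfolding DHFR. With strong presequences such as Su9 and Oxa1, however, it can decrease import, probably by removing cytosolic targeting factors. The loss occurs before detection and therefore affects any readout. Because few substrates have been examined, compare both preparations from one translation, and adopt urea only if it increases the protected counts that depend on membrane potential.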